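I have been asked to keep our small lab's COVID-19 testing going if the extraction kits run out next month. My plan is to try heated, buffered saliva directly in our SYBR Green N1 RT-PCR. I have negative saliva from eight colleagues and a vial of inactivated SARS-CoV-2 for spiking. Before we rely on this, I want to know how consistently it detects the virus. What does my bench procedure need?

Above all, I must let each buffered tube settle for at least five minutes and draw only supernatant. My reflex is to vortex before pipetting, but in spiked saliva that pushes Ct values up and turns some positives negative. Since labs get differing results, I'll split all eight spiked salivas and run mixed against settled, in replicate on one plate. Repeatably later or missing Cts after mixing, even in a few, will mean we're affected. Settling won't prevent every miss, so I'll request a swab whenever a negative conflicts with clinical suspicion.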